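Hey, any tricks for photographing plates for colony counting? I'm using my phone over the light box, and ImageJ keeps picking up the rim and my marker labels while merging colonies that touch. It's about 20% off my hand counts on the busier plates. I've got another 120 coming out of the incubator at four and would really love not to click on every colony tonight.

Crop out the rim, keep the writing out of view and use Watershed to split touching colonies. Try this on a few old plates before four.

1. Move labels to the side of the base, wiping off the originals with ethanol one plate at a time. If they must stay, try black card underneath with low side lighting, which largely hides black ink.
2. Fix the phone about 25 to 30 cm above the plate and tape down a guide so every dish lands in the same place. Mask the spare light box area, dim the room and remove the lid if safe for your organism.
3. Lock focus and exposure, use 2x optical zoom if available, and shoot JPEGs in sample list order.
4. In ImageJ, convert to 8-bit and run Subtract Background with a radius comfortably larger than your biggest colony. Draw a circle just inside the rim and save it in the ROI Manager.
5. Threshold, convert to a mask and run Watershed from the Binary menu. Restore the circle, then run Analyze Particles with Summarize on, circularity around 0.5 to 1.0 and a minimum area about half that of your smallest colony.
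6. Capture those steps with the macro recorder and batch process the folder, saving outlines so you can spot bad counts quickly.

Check against hand counts on six to ten plates, including busy ones. Agreement within about 5 to 10% is reasonable, provided the error doesn't grow with density. Add any colonies outside the circle by hand.

Watershed won't separate heavy clumps, so use the next dilution where you have one in the 30 to 300 range, or click only the missed colonies. OpenCFU is a free alternative worth trying if merging persists. If time runs out, photograph everything and refrigerate the plates for checking tomorrow.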